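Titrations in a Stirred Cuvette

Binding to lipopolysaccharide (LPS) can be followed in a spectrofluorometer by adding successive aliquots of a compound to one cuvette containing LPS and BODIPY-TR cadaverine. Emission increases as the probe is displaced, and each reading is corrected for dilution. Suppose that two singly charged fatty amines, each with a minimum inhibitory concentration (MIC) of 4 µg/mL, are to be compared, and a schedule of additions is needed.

The customary practice is to keep adding until emission stops climbing and call that saturation, but here the apparent endpoint may be a peak. Beyond roughly double the MIC, emission can drop, even below the amine's critical micelle concentration. Probe quenching in mixed amine–LPS micelles is the likely, though unproven, cause.

Make small additions, reaching cumulative concentrations of 0.5, 1, 2 and 4 µg/mL, since considerable displacement can occur by the second. Locate any downturn by taking a matching pilot cuvette, LPS included, to 16 µg/mL. Compare the amines at equal molarity where both traces are still climbing.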